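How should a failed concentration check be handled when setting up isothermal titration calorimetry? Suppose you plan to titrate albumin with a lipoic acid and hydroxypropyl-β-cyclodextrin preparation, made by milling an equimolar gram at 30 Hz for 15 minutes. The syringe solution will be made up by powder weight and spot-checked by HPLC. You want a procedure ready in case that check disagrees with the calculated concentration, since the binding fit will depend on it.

Most people would first repeat diffraction or a melting scan to confirm the complex. Both can look satisfactory when this milled powder is roughly a third deficient in lipoic acid, so neither validates the syringe concentration. Switch to spray-drying, which keeps nearly all the drug, and assay several dissolved portions before titrating.

Breakdown at ball impacts is one candidate cause, and drug clinging to the equipment is another. Neither has been demonstrated to explain the deficit. Spray-drying is appropriate in both cases, so the distinction matters only if you want to retain the mill.

To do that, mill a weighed batch and weigh what you collect. Assay several fully dissolved portions, a thorough methanol rinse of the jar and balls, and an unmilled mixture dissolved whole. Repair the assay if that mixture is not near 100%. Uniformly full powder content lets you continue unchanged. Otherwise, add the drug in all the powder to that in the rinse. If the sum matches the input, the drug is intact, so homogenize and use measured content. If much remains missing, degradation is likely, and you should spray-dry.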